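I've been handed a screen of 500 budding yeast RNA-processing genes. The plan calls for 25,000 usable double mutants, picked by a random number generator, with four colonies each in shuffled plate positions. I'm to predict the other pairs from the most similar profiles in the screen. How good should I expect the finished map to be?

Edge effects come to mind first, but shuffling should keep them from following particular genes.

What bothers me is judging likeness from records that are only one fifth filled. A comparison needs the same entry present twice, and a fifth of a fifth is very little. On so little evidence, unrelated things can probably pass as close relatives.

For me, that means 500 × 0.2², or 20 shared partners. Correlations above 0.4 are plausible with half the map measured, but I should expect worse accuracy here, with real interactions washed out by ill-chosen neighbours.

This far below half coverage, a random panel crossed against every gene may buy a better map. Experience elsewhere is mixed, so I can't assume a gain. I'll thin a comparable dense map to 20% repeatedly under both layouts, which should also give me a realistic forecast. If the panel comes out ahead, I'll request 51 random genes with complete profiles, costing 24,174 pairs, and hold back 826 random non-panel pairs purely to test the predictions.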